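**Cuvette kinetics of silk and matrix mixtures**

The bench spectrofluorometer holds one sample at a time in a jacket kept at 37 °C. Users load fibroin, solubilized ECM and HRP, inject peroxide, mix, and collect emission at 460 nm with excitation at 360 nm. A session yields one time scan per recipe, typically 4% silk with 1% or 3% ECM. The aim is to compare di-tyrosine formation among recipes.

1. **Book time to scan each ECM concentration alone with both reagents.** The reaction can erode ECM fluorescence over the first ten minutes or so, especially with more peroxide. Autozeroing beforehand or subtracting an uninjected cuvette leaves that loss uncorrected.
2. **Also scan silk alone and enzyme-free ECM.** You need the other component and a measure of drift. Keep settings and remaining doses fixed so scans are comparable.
3. **Align scans at injection.** Use the preceding value as F(0), or the first mixed value if injection dilutes appreciably. Subtract it from silk and mixture scans.
4. **Reference ECM scans to the bottom of their mean trace.** Calculate F(t) − F(tmin) for later times only, since earlier crosslinking is obscured. Record D = F(0) − F(tmin).
5. **Overlay each mixture with its summed components.** They may differ, and an excess could reflect either reduced fading or additional crosslinks.
6. **Recompare recipes with D added to mixture plateaus.** A conclusion that changes is unresolved.
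7. **Trust your own scans for timing.** The supporting evidence is narrow. If nothing dips, subtracting F(0) suffices.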